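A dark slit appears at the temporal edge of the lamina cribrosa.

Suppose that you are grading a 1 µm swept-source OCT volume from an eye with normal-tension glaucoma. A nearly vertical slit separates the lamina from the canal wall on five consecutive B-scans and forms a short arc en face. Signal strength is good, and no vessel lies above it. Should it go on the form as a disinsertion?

The slit needs one more test. Conventional OCT detection depends on polarization, so it can miss light that the tissue does return. The resulting false band can run through consecutive slices, show en face and survive averaging. Scleral collagen probably causes the polarization change, although that is unproven. Most apparent defects persist when tested, but appearance won't tell you whether this one will.

1. Rescan the disc with polarization-diversity OCT, with the reference powers of its two orthogonal channels balanced. Use 512 × 256 A-scans over 6 × 6 mm.
2. From the complex signals, form |E1 + E2|² and locate the slit in this conventional-style image. Otherwise, a wrong slice could pass for a vanished gap.
3. Examine the same position in the polarization-independent image, |E1|² + |E2|², on B-scans and en face.

If the slit fills in, record an artifact. If it remains, record a probable structural disinsertion. If you cannot get the scan, name your instrument and enter "Suspected laminar disinsertion; birefringence artifact not excluded."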